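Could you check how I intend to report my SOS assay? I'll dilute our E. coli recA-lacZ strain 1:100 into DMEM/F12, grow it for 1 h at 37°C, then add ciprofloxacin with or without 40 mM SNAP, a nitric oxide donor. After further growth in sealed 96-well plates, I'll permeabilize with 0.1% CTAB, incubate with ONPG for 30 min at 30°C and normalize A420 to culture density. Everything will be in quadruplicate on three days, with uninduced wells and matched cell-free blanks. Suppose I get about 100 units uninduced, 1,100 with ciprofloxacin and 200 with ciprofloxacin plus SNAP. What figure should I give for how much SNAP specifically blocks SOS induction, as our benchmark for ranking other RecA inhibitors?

The arithmetic is easy: ciprofloxacin adds 1,000 units alone and 100 with SNAP, so the induced signal falls by 90%. If that later proved a false benchmark, with tight replicates and clean blanks, where would I find the mistake?

I'd look at the step between switching on the promoter and having enzyme to measure. The cells must transcribe and translate new β-galactosidase, and 40 mM SNAP is an enormous dose. Even if only a small fraction decomposes, it can supply far more nitric oxide than the roughly micromolar levels that inhibit respiratory oxidases, and sealing the plate limits its escape. Nitric oxide also damages iron-sulfur enzymes needed for metabolism and amino acid synthesis. Cells in that state would make little of any induced protein. Slower replication would also reduce the damage signal that ciprofloxacin generates.

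Would my controls notice? Cell-free blanks only correct for colour. Dividing by density corrects for biomass, but not for how much protein each cell can make. Even uninduced wells with SNAP could look normal, because stable enzyme made beforehand persists in stalled cells. A tenfold fall in protein synthesis could explain the entire result, and at this dose I think suppression on that scale is quite plausible.

I'd also wonder about carried-over SNAP inhibiting the enzyme during the ONPG step. That seems a smaller concern, and adding SNAP to induced cells just before permeabilization would test it.

So I'd report a 90% reduction in ciprofloxacin-induced reporter activity, but give no figure for specific SOS blockade and not use it as a benchmark. Much of it is probably general inhibition. I'd titrate SNAP against an SOS-independent reporter, such as IPTG-induced lacZ in a matched strain, induced at the same moment under identical conditions. Only doses that spare that reporter and growth can give a specific figure, and attributing it to RecA would need a direct test, such as RecA-stimulated LexA cleavage.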